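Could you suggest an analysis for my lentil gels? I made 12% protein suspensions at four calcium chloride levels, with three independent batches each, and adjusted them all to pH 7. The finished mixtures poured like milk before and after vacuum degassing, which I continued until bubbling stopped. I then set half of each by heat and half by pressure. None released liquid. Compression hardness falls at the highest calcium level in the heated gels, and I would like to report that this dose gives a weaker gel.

You can analyze the hardness values in the ordinary way. Softness after heating becomes misleading when calcium has already turned the suspension into a weak gel that holds bubbles through a brief spin. Heat merges those bubbles into voids, and the sample gives way early even if its protein network is sound. Your mixtures, however, were still fluid with the calcium in them and were degassed to completion, so the air could escape.

Average the cores within each batch and treatment, and use the batches as your replicates. Fit hardness against calcium level, setting process and their interaction. Include a random effect for suspension, since each one supplied both a heated and a pressurized sample. Then compare each dose with the lowest level within its process, allowing for multiple comparisons, and give the differences with confidence intervals.

Your matched pH and lack of expelled liquid remove two other complications. If the interval supports the drop, report that the highest dose gives a mechanically weaker heat-set gel under these conditions.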